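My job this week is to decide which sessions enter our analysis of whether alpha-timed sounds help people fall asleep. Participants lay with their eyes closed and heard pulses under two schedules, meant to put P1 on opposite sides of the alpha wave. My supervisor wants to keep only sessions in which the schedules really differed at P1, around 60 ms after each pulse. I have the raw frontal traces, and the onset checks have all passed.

I could discard good sessions here. Zero-phase filtering can make opposite schedules nearly coincide by P1, probably by smearing later evoked activity backward. Passing at onset is no safeguard, and convergence would not establish bad targeting.

I will base inclusion on onset accuracy and confirm P1 separation causally. That means Fourier transforming raw windows ending at P1, keeping only doubled positive frequencies, multiplying by a causal band-pass response (individual alpha ±25%), inverting, and taking the endpoint angle. Since leakage is unproven, I will also compare both estimators over time, watching for an amplitude dip and phase swing under one schedule.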